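When you use a drug to lower DNA methylation in invertebrate embryos, abnormal development does not tell you that it worked. In early embryos of the annelid *Owenia* and the sea anemone *Nematostella*, cytidine analogs do harm while removing little methylation. Borrowing an inhibitor from mammalian work and judging it by phenotype risks an expression study of damaged embryos that are still methylated.

In *Owenia* treated for 24 hours from fertilization, 10 µM 5-azacytidine kills embryos or prevents gastrulation without detectably lowering methylation. Zebularine at 50 µM lowers it by only about 4%, a rough figure, and leaves most larvae patterned but underdeveloped. Decitabine reportedly blocks the first division.

In *Nematostella*, all three analogs are highly toxic, so use the non-nucleoside inhibitor GSK-3484862. At 5 µM for 25 hours from fertilization, it cuts methylation about sixfold with normal morphology and survival. Don't count on this in annelids, or on other non-nucleoside inhibitors: RG108 does not detectably demethylate larvae of the annelid *Platynereis*.

Analogs are not always weak. Decitabine given after cleavage removes over half the methylation at assayed sites in *Platynereis*, although the larvae later die, and 5-azacytidine strongly demethylates *Daphnia*. Why outcomes differ is unknown. Toxicity unrelated to methylation, varying with compound and species, is one possible explanation; differences in dose and timing are another. Whether later dosing helps in *Owenia*, or related species respond alike at matched stages, isn't established.

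So pilot several compounds and doses side by side in your own species and stage, with matched solvent controls. Include GSK-3484862 and zebularine, the best of the three analogs in *Owenia*. Score cleavage, gastrulation, survival and organ formation, separating disorganized embryos from patterned larvae.

Measure global methylation in replicate batches, in both the pilot and the main experiment. Shallow enzymatic methyl sequencing works, with unmethylated and methylated spike-ins as conversion controls. Report absolute and relative loss. A small, scattered loss need not produce significant differentially methylated regions. Before attributing expression changes to demethylation, check whether the responding loci were methylated in controls, and seek independent evidence, such as genetic disruption.

Decide by weighing measured loss against harm. If there is no loss, change the compound, dose or timing, however striking the defects. If loss comes with defects, treat toxicity as a confound and seek a second method. If loss comes with normal development, proceed, and size the study for the loss you measured, which may be small.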